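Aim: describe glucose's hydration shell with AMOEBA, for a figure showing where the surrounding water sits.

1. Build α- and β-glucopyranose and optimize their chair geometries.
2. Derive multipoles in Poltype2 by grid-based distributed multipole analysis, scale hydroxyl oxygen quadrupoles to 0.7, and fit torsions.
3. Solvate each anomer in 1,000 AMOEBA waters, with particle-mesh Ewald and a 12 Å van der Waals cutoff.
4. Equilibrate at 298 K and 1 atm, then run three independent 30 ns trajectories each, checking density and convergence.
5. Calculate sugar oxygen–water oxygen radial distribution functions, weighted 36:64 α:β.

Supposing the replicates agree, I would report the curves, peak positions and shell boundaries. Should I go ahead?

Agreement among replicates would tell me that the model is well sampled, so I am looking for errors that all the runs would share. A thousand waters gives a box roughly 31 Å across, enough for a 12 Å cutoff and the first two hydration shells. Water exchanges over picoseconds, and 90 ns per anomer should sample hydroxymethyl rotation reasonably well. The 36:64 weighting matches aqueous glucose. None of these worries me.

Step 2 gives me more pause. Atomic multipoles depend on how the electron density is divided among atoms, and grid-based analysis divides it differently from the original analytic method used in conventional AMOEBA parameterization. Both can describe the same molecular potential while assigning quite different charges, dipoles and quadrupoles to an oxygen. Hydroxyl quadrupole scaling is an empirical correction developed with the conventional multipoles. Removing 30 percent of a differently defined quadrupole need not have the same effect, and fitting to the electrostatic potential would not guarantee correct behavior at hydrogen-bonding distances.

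Would an imperfect correction change what this figure reports? Shrinking the quadrupoles alters the strength of each hydroxyl's hydrogen bonds, and modest energy errors add up over five hydroxyls. That could matter a good deal for a hydration free energy, or for rates that depend on breaking those bonds. Oxygen–oxygen distances are much less sensitive. The first peak, at roughly 2.8 Å, lies against a steep repulsive wall that the scaling leaves untouched, and the charges, dipoles and polarization still draw water to each hydroxyl. The shell boundary largely follows from how water packs around the sugar and against itself. I would therefore expect small changes in peak height at most, with little movement of the peaks or minima.

The stated aim is only to show where water sits around one dilute glucose molecule, with no energetic or kinetic claim, so the uncertainty in the scaling does not justify new parameters. I would go ahead as planned, state the 0.7 factor in the methods, and report the weighted curves, peak positions and shell boundaries once the replicates agree.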